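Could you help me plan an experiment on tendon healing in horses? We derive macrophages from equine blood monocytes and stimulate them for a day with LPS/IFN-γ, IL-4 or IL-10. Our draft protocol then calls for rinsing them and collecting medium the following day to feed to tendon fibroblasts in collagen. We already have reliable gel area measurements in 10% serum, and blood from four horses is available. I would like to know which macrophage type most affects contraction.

Build your comparison around what the cells secrete before the rinse, recreated without the stimulants. Inflammatory macrophages can deliver most of their TNF-α, IL-1β and IL-18 within that first day. Your draft would pour these away and could yield a false impression of equivalence. Transferring the original liquid is insufficient too, as LPS/IFN-γ can alter contraction directly.

Start by establishing the timing, because the supporting evidence is limited to a human cell line and skin fibroblasts. For each horse, take the supernatant at 24 hours, spin it and freeze it at −80°C. Replace it with stimulant-free medium and repeat the collection at 48 hours.

Using assays validated for horses, test both samples for TNF-α, IL-1β, IL-18, IL-12, IL-8, MCP-1, TGF-β and the cytokines you added. Include IL-6, as these are primary cells. Should the distinguishing factors remain on day two, your draft may be adequate.

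If they fall away, formulate one cocktail per macrophage type at its average first-day concentrations. Use recombinant proteins active on equine cells, and leave the stimulants out. Also hold each stimulant recipe in the incubator for 24 hours without cells, to imitate its loss of activity in culture.

Assign polymerised gels to five treatments: unconditioned medium, first-day supernatant, stimulants only, cocktail only, and cocktail combined with stimulants. Keep serum identical across compared groups. Run cocktails at 2.5% as well as your usual 10%, and favour the lower level, since strong serum-driven contraction may obscure differences. Record areas at 24, 48 and 72 hours, and express contraction as 100 × (1 − area/initial area).

The decisive check is that the combined treatment approximates first-day supernatant. If it fails, revisit your panel and protein potency. If it passes, compare the cocktail-only groups to answer your question. Set stimulants only against supernatant to judge carryover. Your answer will cover the selected proteins, leaving lipids, vesicles, other proteins and cell-to-cell feedback untested.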